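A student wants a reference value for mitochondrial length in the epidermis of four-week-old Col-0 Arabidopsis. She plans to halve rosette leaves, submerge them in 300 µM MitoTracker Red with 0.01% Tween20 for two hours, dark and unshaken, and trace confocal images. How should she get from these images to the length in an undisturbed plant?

Most people would average several batches. But consider how each number arises:

Measured length = normal length + preparation shift + random error.

Averaging shrinks only the last term. The shift is positive, since this soak yields longer mitochondria than unstained reporter leaves show, and every batch shares it. Whether dye or submersion produces it is untested, so both must go. That requires plants with their own label, such as SHMT-roGFP2. She should obtain that reporter in Col-0, mount and image each unstained, unsoaked leaf in under four minutes, and average those lengths.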